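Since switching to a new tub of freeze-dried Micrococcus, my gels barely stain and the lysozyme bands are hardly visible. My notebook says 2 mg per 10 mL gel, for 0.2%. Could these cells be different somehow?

Check the amount first, because 2 mg in 10 mL is 0.02%. For 0.2% (w/v) you need 20 mg per 10 mL. A tenth of the substrate would give just what you describe, a pale background with little contrast for the bands. The cells could differ, but I would work through the possibilities in this order.

1. You may be adding too few cells. Look at older entries to see whether you previously weighed 20 mg or used a concentrated stock, and whether 2 mg per mL became 2 mg per gel in copying. A 0.2% gel is visibly cloudy before staining, so a nearly transparent one points to this.

2. The new powder may disperse poorly or give less turbidity per milligram. This becomes the best bet if you really used the same weight before and it worked. Suspend both lots at 0.2 mg/mL and compare their OD450, if any old powder remains, then adjust the amount to match. Make a smooth 2% stock in water, add 1 mL per 10 mL of gel mix in place of water, and swirl just before pouring.

3. The stain may have changed at the same time. If the gel is cloudy but stays pale, make fresh 0.1% methylene blue in 0.01% KOH, wash out the SDS thoroughly, stain for about an hour and destain in water only until the bands appear.

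For the next attempt, pour one gel with 2 mg and one with 20 mg of the new cells, load 0.1, 0.5 and 2 µg lysozyme on each, and process them together. Look at them against a black background before staining, since clearing is often visible already.

If 20 mg still gives poor bands, add lysozyme to a cell suspension in phosphate buffer at about pH 6.2. Turbidity should fall within minutes. If it does, check your renaturation step. If it does not, even with fresh enzyme, ask the supplier for another lot.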